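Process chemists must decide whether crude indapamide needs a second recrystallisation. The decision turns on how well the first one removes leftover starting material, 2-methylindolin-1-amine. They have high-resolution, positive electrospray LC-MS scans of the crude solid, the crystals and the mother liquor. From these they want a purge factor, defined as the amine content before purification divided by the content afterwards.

Base the purge factor on m/z 147.0917 at the amine's verified retention time, using 149.1073 only for corroboration. The reason follows from the molecule's path through the instrument.

The amine leaves the column with a mass of 148.1000, and protonation alone would give 149.1073. However, it oxidises easily, plausibly within the source. Losing two hydrogen atoms removes 2 × 1.007825 = 2.01565 Da, giving 147.0917. When most ions take this route, the 149 trace can sink into noise while amine remains in the crystals, making removal seem complete.

Any 2-methylindol-1-amine already present has lost those same hydrogens, so it yields an identical mass. Only chromatography distinguishes the two origins. Inject both standards and extract each mass within about ±0.003 Da.

Peak area also depends on the fraction oxidised, which cancels from the purge factor only if it stays constant. Check this across concentrations, sample types and injection order. Finally, experience with this ion is narrow, so spike fresh standard into dissolved crystals and switch ions if 149.1073 reliably gives better signal-to-noise.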